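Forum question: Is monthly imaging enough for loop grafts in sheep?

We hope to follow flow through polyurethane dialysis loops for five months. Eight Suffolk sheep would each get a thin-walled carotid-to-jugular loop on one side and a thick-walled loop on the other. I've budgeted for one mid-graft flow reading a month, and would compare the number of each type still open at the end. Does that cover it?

Best answer: Every pair of readings comes from one sheep whose head shares its blood supply and drainage with both loops. You only get a full series if that sheep stays well. In goats with carotid-to-jugular grafts on both sides, some animals develop narrowing of both jugulars and brain swelling inside roughly four weeks, and need euthanasia. Results aren't uniform among labs, and whether this extends to sheep, loops or your polymer is unsettled. If it does, you could lose an animal before its first reading.

Find out in the first few sheep already on your schedule:

1. Write down neurological humane endpoints with your vet.
2. Use Doppler on both jugulars preoperatively and once a week, recording narrowing and flow. Include the junction with each loop, which a mid-graft reading misses.
3. Watch daily for dullness, head pressing, head swelling, poor balance, blindness and seizures, even when the veins look open.
4. Treat any such sign, or narrowing of both veins, as grounds for an emergency vet call, regardless of loop flow.
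5. If a sheep dies early, inspect its brain, jugulars and junctions, and include its loops in your totals. Survivors alone can give too favorable a figure.

If those sheep thrive with good drainage well past a month, keep your design and go on monitoring the whole flock. If both veins narrow or signs appear, first try one loop per remaining sheep, with type and side randomized and the other jugular spared. That sacrifices pairing and doubles the sheep per loop. Should two loops be essential, enroll n/(1 − p) sheep to finish with about n, where p is the fraction lost in your own flock.

Comment: Would dropping to one loop definitely prevent it in sheep?

Reply: No, protection isn't established even in goats. If your first sheep give you reason to switch, do so, and keep the weekly scans and daily observation.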